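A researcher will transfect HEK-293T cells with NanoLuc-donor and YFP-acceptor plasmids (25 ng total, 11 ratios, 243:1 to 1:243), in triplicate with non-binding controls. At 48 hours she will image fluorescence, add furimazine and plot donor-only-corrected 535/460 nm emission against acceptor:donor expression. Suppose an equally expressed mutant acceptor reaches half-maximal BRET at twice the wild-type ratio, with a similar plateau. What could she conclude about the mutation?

In a saturation curve, the plateau reflects transfer within occupied complexes, while the half-maximal ratio reflects how much acceptor is needed to occupy the donor.

Brightness alone is unlikely to explain a shift, because it scales both emission channels and cancels in their ratio. The faintest donor wells may be noisy, and abundant acceptor can produce bystander transfer, but these chiefly affect the extremes. To double the midpoint they would have to differ substantially between equally expressed acceptors, and the non-binding controls would expose a large nonspecific contribution.

Converting the shift into an affinity needs more care. Saturation BRET was developed largely on membrane receptors with donor expression held constant, so that the ratio tracked acceptor concentration. Here total DNA is fixed, so donor falls as acceptor rises. For simple one-to-one binding, the half-maximal molar ratio is one half plus the dissociation constant divided by the donor concentration at that point. Weaker binding still moves the curve rightwards, but not necessarily in proportion. Both constructs undergo the same titration, so their ranking holds.

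She could conclude that the mutation weakens the association in cells without abolishing it, with about twice the relative acceptor expression needed for half-maximal BRET. The similar plateau is consistent with a broadly similar complex forming once enough mutant is supplied. This should be reported as a twofold higher BRET50, indicating lower apparent affinity, rather than as a measured twofold change in the dissociation constant.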